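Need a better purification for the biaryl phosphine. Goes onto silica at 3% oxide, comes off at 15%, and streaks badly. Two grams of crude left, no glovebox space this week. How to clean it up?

I'd skip the column and recrystallize. The phosphine is oxidizing while spread over silica in air, and at 3% oxide one crystallization should be enough, with no glovebox needed.

Try 50 to 100 mg first in methanol or ethanol sparged with nitrogen for 20 minutes, as the oxide usually stays in the alcohol. For the batch, dissolve it in the minimum of hot solvent under nitrogen, adding a little degassed ethyl acetate or toluene if it is reluctant. Cool slowly, chill to −20 °C, filter quickly, wash with cold methanol and dry under vacuum. If it oils out, rewarm and seed, or triturate with cold methanol. Keep the liquor until you've checked both by phosphorus NMR, using fresh, degassed C₆D₆ so that oxidation in the tube doesn't mislead you.

If it won't crystallize or carries baseline material, push it through a 3 to 4 cm plug of neutral alumina with nitrogen, using degassed hexane and ethyl acetate at about 9:1. The oxide stays behind. Silica treated with 1% triethylamine also works and should reduce streaking. Load as a solution, finish within ten minutes, and avoid ethers that may contain peroxides.

As a fallback, protect it with about 1.2 equivalents of borane dimethyl sulfide, column it in air, and deprotect with DABCO in warm toluene under nitrogen. Very bulky dialkyl biaryl phosphines are often easier to isolate as their HBF₄ salts.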